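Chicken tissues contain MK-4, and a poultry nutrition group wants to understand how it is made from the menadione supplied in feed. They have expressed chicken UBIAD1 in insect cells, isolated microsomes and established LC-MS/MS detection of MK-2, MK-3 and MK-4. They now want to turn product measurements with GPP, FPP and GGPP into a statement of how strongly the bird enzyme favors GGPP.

Product divided by time and protein gives a rate, v(d, m), for donor d at added magnesium m. Write it as v(d, 0) × f(d, m), where f is the response to the supplement. The measured preference for GGPP over FPP is then:

S(m) = S(0) × f(GGPP, m) / f(FPP, m)

A customary magnesium buffer leaves preference unchanged only if the two responses match. For human UBIAD1 in microsomes, they diverge. GGPP works best with nothing added, so its f falls below one, while FPP and GPP are stimulated up to 30 mM. Both changes shrink S.

Even the human findings differ between labs, so the chicken responses must be measured:

1. Locate this preparation's pH optimum with 1 mM DTT present.
2. Assay each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂.
3. Divide each rate by its zero-addition value, where detectable, to obtain f. The fractional loss is 1 − f.
4. Supplement only where the rate rises.
5. Report preference at a common m and at each donor's optimum, specifying the concentrations.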